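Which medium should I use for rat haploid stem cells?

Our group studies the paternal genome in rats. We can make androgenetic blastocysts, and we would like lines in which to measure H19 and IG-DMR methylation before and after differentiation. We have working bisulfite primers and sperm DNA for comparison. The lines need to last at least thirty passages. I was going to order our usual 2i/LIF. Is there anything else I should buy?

Best answer: In mouse cells, 2i depletes the very marks you want to measure. The mouse solution below is untested in rats, so treat it as a pilot.

Buy the Src inhibitor CGP77675 to replace the MEK inhibitor. Use it at 1.5 µM with 3 µM CHIR99021 and 1,000 U/mL LIF, on fibroblast feeders, from plating onward. You also need two base media. Start zona-free blastocysts in standard ES cell DMEM with 15% fetal bovine serum. After just one or two passages, go over to DMEM/F12 and Neurobasal, mixed equally, with N2, B27 and 2 mM GlutaMAX and no serum. Stay there, sorting for haploids regularly.

The timing matters most. Mouse outgrowths begun serum-free cannot be passaged, while lines left in serum look fine initially and then lose methylation at both regions despite the inhibitor swap.

Rat cells may respond differently, so confirm that yours stay undifferentiated, and compare both regions with your sperm DNA at early and late passages. Retest any subclones, and replace depleted lines, since changing the medium afterward should not be expected to restore imprints.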